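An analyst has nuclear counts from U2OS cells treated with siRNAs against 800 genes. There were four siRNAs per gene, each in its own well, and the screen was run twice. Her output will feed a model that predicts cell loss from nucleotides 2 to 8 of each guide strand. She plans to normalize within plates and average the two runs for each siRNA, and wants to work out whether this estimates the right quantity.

Each siRNA's score is a sum of gene effect, repeatable sequence effect and noise: z = g + s + e. When only g matters, duplicate pools can rank genes comparably with a quarter of the wells, although results vary among labs and need checking against independent siRNAs.

Her model, however, concerns each guide's seed, so s is the signal. Pooling would blend four seeds into one reading. Averaging two runs of one siRNA gives g + s + (e₁ + e₂)/2, preserving s while halving the noise variance. Separate wells are right, and she should proceed.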